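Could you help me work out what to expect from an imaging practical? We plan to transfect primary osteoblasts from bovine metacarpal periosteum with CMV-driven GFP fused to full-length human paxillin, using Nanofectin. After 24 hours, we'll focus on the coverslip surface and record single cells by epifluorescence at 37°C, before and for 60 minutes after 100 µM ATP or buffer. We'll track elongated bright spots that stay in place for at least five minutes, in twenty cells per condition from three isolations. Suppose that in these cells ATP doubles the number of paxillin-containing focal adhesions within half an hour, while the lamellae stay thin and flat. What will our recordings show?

Epifluorescence also collects light from unbound paxillin-GFP, which CMV-driven expression can make plentiful. That haze can obscure adhesions under the thick cell centre, but thin, flat lamellae contain little cytoplasm, so adhesions there will stand out clearly and stay in focus.

Your recordings should show new elongated bright spots appearing after ATP, mainly in the lamellae, with the count reaching roughly twice each cell's baseline by about 30 minutes. Focal adhesions typically last tens of minutes, so most will pass your five-minute rule. Buffer-treated cells should show some turnover around a steady count. Expect individual cells to vary, and summarise the change from baseline for each of the three isolations.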